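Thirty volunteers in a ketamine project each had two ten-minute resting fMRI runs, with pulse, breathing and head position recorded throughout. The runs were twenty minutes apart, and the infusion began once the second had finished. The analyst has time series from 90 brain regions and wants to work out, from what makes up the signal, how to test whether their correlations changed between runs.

Write each regional signal as y = neural activity + artefact. If these are independent, the covariance between regions is neural covariance plus artefact covariance, so subtracting runs leaves the change in both.

Ketamine alters physiology and movement, making the second change systematic. Conclusions can then reverse with clean-up, which calls for comparing pipelines with and without independent component analysis.

Here both runs preceded dosing, so the drug contributes nothing to either term. Regress out motion, tissue and physiological signals as usual, then test atanh(r2) − atanh(r1) across volunteers with false discovery rate correction.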